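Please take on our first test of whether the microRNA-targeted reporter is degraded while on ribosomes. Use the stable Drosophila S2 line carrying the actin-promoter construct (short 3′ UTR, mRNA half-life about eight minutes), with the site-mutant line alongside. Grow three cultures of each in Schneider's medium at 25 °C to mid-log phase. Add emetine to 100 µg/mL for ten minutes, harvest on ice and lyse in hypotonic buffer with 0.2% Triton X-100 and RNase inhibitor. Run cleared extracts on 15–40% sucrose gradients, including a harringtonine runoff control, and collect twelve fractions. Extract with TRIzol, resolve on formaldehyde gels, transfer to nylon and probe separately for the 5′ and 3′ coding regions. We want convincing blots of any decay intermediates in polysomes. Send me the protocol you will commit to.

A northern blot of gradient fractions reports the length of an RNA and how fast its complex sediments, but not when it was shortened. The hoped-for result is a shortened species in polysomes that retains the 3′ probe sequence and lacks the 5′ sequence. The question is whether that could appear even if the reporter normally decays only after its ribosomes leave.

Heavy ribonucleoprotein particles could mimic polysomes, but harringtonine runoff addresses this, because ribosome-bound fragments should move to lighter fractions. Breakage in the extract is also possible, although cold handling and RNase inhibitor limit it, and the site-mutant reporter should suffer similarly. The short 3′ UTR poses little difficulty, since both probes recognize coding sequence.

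The opposite error needs equal attention: could the reporter decay on ribosomes and still show no fragments? The protocol assumes that freezing ribosomes on a very unstable message will catch plenty of intermediates. That seems safe, since half the molecules are destroyed every eight minutes. Yet the actin promoter replaces them just as fast, and each is only briefly a fragment. Full-length RNA will probably dominate the blot.

A short transcription block would remove that supply while existing messages move into decay. Ten minutes leaves about 40% of the full-length RNA, whereas half an hour leaves under 10%. The gain in visibility does not follow from this arithmetic. It has been observed in a limited set of experiments with such reporters, where a block of about one half-life brings out otherwise faint fragments, although the timing is only a starting point.

The committed protocol therefore gives both lines actinomycin D at 5 µg/mL for ten minutes, then adds emetine to 100 µg/mL for ten more, with harringtonine replacing emetine in the runoff control. An emetine-only aliquot checks for enrichment and an unchanged polysome profile. Lysis, gradients and probing stay as specified.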